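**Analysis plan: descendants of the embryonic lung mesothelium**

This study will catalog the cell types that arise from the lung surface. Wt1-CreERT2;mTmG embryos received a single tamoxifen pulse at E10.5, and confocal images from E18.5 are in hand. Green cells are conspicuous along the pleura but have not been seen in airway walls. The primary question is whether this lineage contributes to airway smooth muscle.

No fate will be excluded until reporters have been compared. Rosa26 reporters can differ over tenfold after one pulse, so bright pleura could coexist with undetected muscle descendants. The dimmer R26R-EYFP far outlabels mTmG with Wnt2-CreERT2, but that order may not transfer to Wt1.

We will cross driver heterozygotes to EYFP/mTmG mice, measure labeled fractions of live lung cells by flow cytometry, and calculate their ratio within each of several litters. Muscle contribution will be scored with the more efficient reporter in thick, anti-GFP-stained sections, and labeled fractions will be reported as lower bounds.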